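A low bacterial count from a washed root seems to identify a poor coloniser. Yet strains that grow in thick clumps lose much of that growth during washing, so the count penalises their way of attaching.

Likewise, soil minerals rinsed free of a separating salt seem low in carbon. Rinsing removes some, probably by dispersing particles and dissolving organic matter. In both cases, preparation discards part of the answer.

**Exercise**

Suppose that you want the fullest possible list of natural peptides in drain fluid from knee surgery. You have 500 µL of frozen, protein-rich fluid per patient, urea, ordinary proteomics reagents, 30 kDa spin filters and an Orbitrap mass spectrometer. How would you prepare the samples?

**Solution**

Proteins must be removed, and any such separation can carry off target that travels with the waste. The filter acts like the rinses, and peptides, probably stuck to proteins or membrane, are the lost bacteria or carbon. Your list would be too short.

Rinsing can be softened or omitted, but filtration must stay. The remedy is particular to this system: urea alone recovers peptides poorly, and an additive increases both bands and identifications. Mix 100 µL of fluid with 300 µL of fresh buffered 8 M urea, including RapiGest surfactant at 0.05% final concentration or trifluoroacetic acid at 0.1%. After 30 minutes, filter at 14,000 g for 30 minutes. Re-extract any sparse urea-only sample this way before interpreting it.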